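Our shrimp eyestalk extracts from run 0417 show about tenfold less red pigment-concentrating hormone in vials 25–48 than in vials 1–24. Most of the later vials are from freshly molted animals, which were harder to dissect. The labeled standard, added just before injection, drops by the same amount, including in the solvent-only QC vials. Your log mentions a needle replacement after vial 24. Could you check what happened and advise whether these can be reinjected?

This points to an injection or instrument fault, and the vials are very likely worth reinjecting. I can't see the log or raw data from here, so the facility will need to confirm the cause. Molt stage and difficult dissections can't explain a drop in standard added just before injection, and the solvent-only QCs rule out suppression by the extracts as the main cause.

Given the timing, the replacement needle is the leading suspect. It may be sitting too high to reach the liquid properly, leaking at its seat, partly blocked or drawing air after incomplete priming. Ask the operator to check depth and seating, purge the sampler and confirm the method's injection volume. Less likely, source sensitivity fell during the interruption. A badly prepared second batch of standard wouldn't explain the native hormone falling too.

The quickest test is to inject a fresh standard from both a full vial and one filled like yours, then compare with the early QCs. If only the low-volume vial reads low, it's needle depth. If both do, weigh a vial before and after several injections to check uptake, then look for leaks and check the source.

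Hold the extracts until QC areas are back within about 20% of their original values. Recap them, check the remaining volume, and keep them cold and dark, frozen if the wait exceeds a day. Then mix and reinject 25–48 in random order, with blanks, calibrators and several of 1–24 to check for storage losses. If there is only enough for one injection, use low-volume inserts. Don't add more standard.

Your existing results may also be usable, because hormone and standard fell together and their ratio should be preserved wherever the peaks remain well above noise. Compare molt stages using those ratios, bearing in mind that this standard doesn't correct for dissection or extraction losses. Next time, add it at homogenization and randomize molt stages across the run.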